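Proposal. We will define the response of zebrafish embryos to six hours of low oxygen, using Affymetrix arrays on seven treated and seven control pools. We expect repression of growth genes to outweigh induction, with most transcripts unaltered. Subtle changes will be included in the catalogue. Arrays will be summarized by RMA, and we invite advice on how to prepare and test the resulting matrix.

Review. The expectation that decreases will outweigh increases should guide this choice. Normalization commonly treats samples as having the same spread of values. Where biology violates that premise, the adjustment probably leaks into unaffected measurements, unevenly along the signal range.

In these embryos, repression of growth genes could leave bystander transcripts offset between groups, and seven replicates may readily make those offsets significant. Most of the subtle entries in the catalogue could then be artifacts. Only the data can show whether this has happened.

Please state that RMA values may still carry intensity-dependent skew and will be examined before testing. Define a reference r for each probe set as its mean log2 value, trimmed by 25% at each end. For each array's values x, plot M = x − r against A = (x + r)/2, and make the equivalent plot for the group means.

Commit to correcting any tilt or curvature with a single globally rank-invariant set. After excluding controls, eliminate the probe sets with the highest rank variance across all fourteen arrays in four equal rounds, recalculating ranks each round, to retain 5,000. Fit a lowess curve f(A) for each array on these only, with span 0.25, so as to protect the real repression. Test x − f(A), and report the plots and gene lists before and after correction.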